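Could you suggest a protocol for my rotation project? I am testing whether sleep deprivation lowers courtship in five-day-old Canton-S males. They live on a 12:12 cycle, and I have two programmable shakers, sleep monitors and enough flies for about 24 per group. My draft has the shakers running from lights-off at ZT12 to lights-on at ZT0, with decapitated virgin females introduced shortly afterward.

Extend the shaking to ZT4, giving sixteen hours at 15 seconds per minute. A single dark period generally spares morning courtship, so your draft could miss the effect. Twelve hours beginning at ZT16 does lower it, but sixteen offers the clearest deficit.

Run your second shaker from ZT20 to ZT4 at the same intensity for 30 seconds per minute. A quarter of sixteen hours equals half of eight, so both sets of males receive identical total shaking and come off together, while the second set can sleep for much of the night. Substantially stronger courtship in that set argues that prolonged sleep loss is responsible.

After a thirty-minute pause, record both sets and an untouched group for ten minutes, scoring time spent courting and walking. The sixteen-hour males may be sluggish but should still move. Reserve extra males to measure lost sleep and subsequent rebound against the same hours before treatment.

Do a trial run, since these settings have had little testing across laboratories, and include the exact window in your conclusion.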